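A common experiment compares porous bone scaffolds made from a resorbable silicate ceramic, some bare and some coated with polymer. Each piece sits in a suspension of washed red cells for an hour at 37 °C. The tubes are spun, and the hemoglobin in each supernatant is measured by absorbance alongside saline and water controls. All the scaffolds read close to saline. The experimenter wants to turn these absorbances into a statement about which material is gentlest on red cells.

Incubate a second set of tubes for 24 hours, and compare the materials there. The reason follows from how the signal forms.

Free hemoglobin records damage accumulated so far. A dissolving ceramic keeps changing its medium, so readings that coincide at one hour can later lie tens of percentage points apart.

At time t, absorbance combines scaffold-induced lysis, spontaneous lysis and scattering by shed particles. To remove scattering, spin twice, take A541 − A700, and subtract a cell-free scaffold blank of equal age, giving S(t). Spontaneous lysis also grows, so subtract the similarly corrected saline control N(t). The water-lysed control P(t) sets full scale. Therefore:

Hemolysis (%) = 100 × [S(t) − N(t)]/[P(t) − N(t)].

Every term depends on t, so each time needs its own triplicates and controls, with scaffold mass, volume and buffer fixed. Report both times.

Evidence for late divergence is limited, and its onset is unknown; tubes at 3 and 8 hours help locate it. Because closed tubes probably exaggerate damage, late lysis calls for follow-up without proving harm in vivo.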